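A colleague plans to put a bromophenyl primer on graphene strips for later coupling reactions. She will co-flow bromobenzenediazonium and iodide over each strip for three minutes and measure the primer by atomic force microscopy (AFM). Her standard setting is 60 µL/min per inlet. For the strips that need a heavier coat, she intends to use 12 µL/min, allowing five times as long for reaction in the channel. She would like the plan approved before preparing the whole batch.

The slower setting needs checking before the batch depends on it. In the related grafting of nitrobenzenediazonium with iodide on graphite, slowing a short run from intermediate flow can halve the mid-channel thickness, leaving the same monolayer that very fast flow gives. It takes about an hour for slow flow to nearly recover the difference. Perhaps accumulating iodine destroys the aryl radicals, or perhaps the film settles into a flatter, denser layer.

A bromophenyl film on graphene could respond otherwise, so she should look in both directions. She should coat duplicate strips for three minutes at 12, 60 and 240 µL/min per inlet, then measure film height and hole coverage by AFM at the same channel position on each. The Raman D/G ratio is no substitute for the height measurement.

A flow that wins by more than the spread between duplicates should be used, with longer runs tried first for a heavier coat. Failing that, coverage and reagent use should decide. The six test strips are approved, and the batch should wait for them.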